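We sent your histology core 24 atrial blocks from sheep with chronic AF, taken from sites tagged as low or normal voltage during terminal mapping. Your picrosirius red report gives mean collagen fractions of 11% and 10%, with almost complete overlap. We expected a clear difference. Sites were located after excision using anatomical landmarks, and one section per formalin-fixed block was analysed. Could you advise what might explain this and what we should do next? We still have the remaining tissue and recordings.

The likeliest explanation is that the sections missed or undersampled the mapped tissue, although the similarity may be real. We suggest checking three things:

1. Landmark matching can be several millimetres out. Reanalyse only blocks from well inside large, uniform voltage zones, comparing within each sheep. Next time, place marker lesions beside sites before excision.

2. Voltage may be low because of AF, wavefront direction or poor contact. Reclassify sites using several seconds of signal, or paced recordings if available. Human atrial sites can look normal during slow pacing yet lose voltage at fast rates. This is uncertain in sheep, so compare both rates if recorded, and analyse sites low at both separately from those low only at fast rates, which need not be fibrotic.

3. One section can miss patchy fibrosis. Ask us for three to five widely spaced transmural levels, scored blind, excluding epicardial, endocardial and perivascular collagen.

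Start with the recordings, which costs no tissue. If confirmed sites still overlap, measure wall thickness, fat and connexin distribution, since voltage reflects more than collagen.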